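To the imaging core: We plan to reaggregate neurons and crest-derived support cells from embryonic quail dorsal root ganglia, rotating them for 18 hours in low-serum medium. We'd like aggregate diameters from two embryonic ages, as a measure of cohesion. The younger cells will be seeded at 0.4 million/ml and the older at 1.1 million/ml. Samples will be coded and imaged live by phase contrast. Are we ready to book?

Reply: Fixation shrinkage is what people usually ask about when comparing sizes across ages, but live imaging removes that concern. I'd pause instead over seeding concentration, which changes along with the variable you care about. The size of a self-assembled cluster reflects how many rivals it had for material. A packed suspension may launch so many that all stay small, unless they can fuse afterwards.

Your older cells are the packed ones, so you could infer a loss of cohesion with age from seeding alone. In quail enteric neural cells, diameter is about constant from 0.17 to 0.5 million cells/ml and drops at higher densities, probably because numerous early clusters are kept apart by their poorly adhesive crest-cell shells. I don't know whether your cells do likewise. If their aggregates fuse freely, they may not.

Please don't count on a natural growth limit to equalise size. Book a pilot first, with cells of a single age at 0.3, 0.4 and 1.1 million/ml, repeated on independent preparations. We'll size at least 50 aggregates per sample at 20× and tile the whole sample for counts. Smaller diameters, with number rising faster than input, would show the same pattern. For the main comparison, count after recovery and seed both ages at one density, provisionally 0.3 million/ml, with matched volume, speed and timing.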